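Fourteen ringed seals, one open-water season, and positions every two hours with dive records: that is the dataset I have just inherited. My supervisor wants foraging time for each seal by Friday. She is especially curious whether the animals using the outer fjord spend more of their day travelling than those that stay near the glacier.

The outer-fjord seals might simply search more widely. A pooled hidden Markov model with one search state could count that as travel and manufacture a difference in budgets.

I'll fit search and transit to all seals together, then refit with focused search, broad search and transit. After mapping both, I'll keep the third state only if it coherently captures winding stretches and leaves transit fast and directed. Then I'll add each seal's focused and broad search and see whether the contrast survives. Either way, foraging remains putative without evidence of feeding.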